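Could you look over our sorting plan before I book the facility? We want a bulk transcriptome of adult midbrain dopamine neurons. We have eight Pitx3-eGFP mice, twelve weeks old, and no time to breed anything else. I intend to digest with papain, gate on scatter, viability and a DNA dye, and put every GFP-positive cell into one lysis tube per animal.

Sort into plates and pool computationally. Your reporter includes neurons with little Slc6a3 (Dat), roughly half of which lack dopamine machinery. Though only about one labelled cell in ten in the brain, Dat-low neurons can make up most of an adult sort. They are healthy, so they pass your gates, and a shared lysate cannot be unmixed.

1. Reserve some littermates for sections across the midbrain, including its midline, and count GFP, TH and Slc6a3 overlap.

2. Index-sort single cells from the others and sequence them.

3. For each mouse, sum counts from clusters co-expressing Th, Slc18a2 and Slc6a3. This is the step that makes it a classical dopamine neuron profile. Report Dat-low clusters separately, including Th-positive ones.

4. Calculate each group's relative recovery, [s/(1−s)]/[t/(1−t)], where s is its share of the sort and t its share in sections. Weight any combined profile by your own tissue shares, since the figures above rest on little evidence.

Gate on GFP brightness in future only if your index data show that it separates the groups.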